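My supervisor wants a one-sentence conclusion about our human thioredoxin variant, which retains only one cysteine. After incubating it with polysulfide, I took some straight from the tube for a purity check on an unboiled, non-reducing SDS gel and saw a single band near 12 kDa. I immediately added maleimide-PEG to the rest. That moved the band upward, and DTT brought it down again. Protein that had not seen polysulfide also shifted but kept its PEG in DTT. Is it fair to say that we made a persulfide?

Yes, provided you allow for a chain of more than one added sulfur.

This reasoning goes wrong when the treated protein is a sulfur-bridged dimer, because maleimide-PEG treatment can split that dimer into monomers with removable PEG. Your purity check settles the matter. You sampled after polysulfide and before labeling, under conditions that preserve covalent dimers, and found only a thioredoxin monomer. An internal bridge would require a second cysteine, which your variant lacks.

You can therefore take the shift at face value. In your untreated control, PEG is attached directly to the cysteine sulfur, so DTT leaves it in place. In the treated protein, it is attached through added sulfur, so reduction releases it.

Send your supervisor this sentence: "Polysulfide-treated thioredoxin is monomeric and shows DTT-reversible PEGylation, supporting a persulfide or longer sulfur chain on its sole cysteine." Should you later need the exact sulfur count, trap the protein with iodoacetamide and measure its intact mass. A persulfide adds 89 Da once trapped, and every additional sulfur adds another 32 Da.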